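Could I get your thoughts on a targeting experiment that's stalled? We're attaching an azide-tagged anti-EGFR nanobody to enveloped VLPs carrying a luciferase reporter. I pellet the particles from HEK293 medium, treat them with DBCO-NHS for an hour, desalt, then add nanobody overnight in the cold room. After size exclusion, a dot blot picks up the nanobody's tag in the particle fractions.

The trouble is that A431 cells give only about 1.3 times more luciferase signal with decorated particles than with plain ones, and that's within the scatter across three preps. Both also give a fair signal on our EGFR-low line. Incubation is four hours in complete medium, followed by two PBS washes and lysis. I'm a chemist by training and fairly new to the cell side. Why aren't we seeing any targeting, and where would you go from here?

Your nanobody may be mostly on the wrong particles. Extracellular vesicles follow VLPs through pelleting and size exclusion, and in HEK293 Gag preps they can take nearly all the amine-directed label, giving a positive dot blot with almost bare VLPs. Yours may differ, so pull down intact particles by the nanobody's tag, with plain particles as background. If the tag comes down but most core protein and luciferase stay behind, few VLPs are decorated. In that case, display a membrane-anchored nanobody from the producer cells.

Nonspecific uptake could also hide targeting. Over four hours, plain particles stick to and enter most cells, especially if they carry VSV-G. Try a tenfold dilution series for 30 to 60 minutes at 4 °C, alongside a short 37 °C pulse, with equal luciferase input and three cold washes. This assumes packaged luciferase protein. If it must be expressed, wash and read at 24 to 48 hours.

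The decisive control is preblocking with about 1 µM free nanobody, since any signal lost is receptor dependent. Also check by flow cytometry that the azide nanobody itself binds A431 cells.

Pelleting also brings down serum proteins that consume NHS ester. Run size exclusion before labelling, which also removes free luciferase, then use fresh sulfo-DBCO-NHS in amine-free buffer near pH 8. Include a reaction without DBCO and look for shifted nanobody bands on a western, though coupling to vesicles gives these too. Test DBCO-only particles on cells, because the hydrophobic handle can increase sticking.

If cold binding is specific but the advantage disappears at 37 °C, envelope-driven entry is probably dominating, and a receptor-blind VSV-G is the usual fix where applicable.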